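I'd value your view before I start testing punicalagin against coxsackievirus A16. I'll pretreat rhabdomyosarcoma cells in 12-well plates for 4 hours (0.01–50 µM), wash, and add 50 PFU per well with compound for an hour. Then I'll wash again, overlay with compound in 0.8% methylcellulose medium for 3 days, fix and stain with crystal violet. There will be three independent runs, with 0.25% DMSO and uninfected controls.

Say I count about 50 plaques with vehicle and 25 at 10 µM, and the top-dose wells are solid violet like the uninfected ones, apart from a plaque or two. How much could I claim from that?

I'm thinking about what a plaque reduction assay assumes: that the drug stays available under the overlay, and that violet means surviving cells. Those assumptions suit ordinary small molecules, but punicalagin is a large tannin, so I want to check both.

Tannins bind methylcellulose and serum proteins, and 0.8% polymer is a large excess over 10 µM compound. The free concentration under the overlay could therefore be well below nominal. That would tend to understate potency during spread, though, and it wouldn't manufacture missing plaques. The compound also meets virus and cells for an hour before any methylcellulose arrives, when plaque number is largely decided. So this qualifies the concentration without overturning the inhibition.

Could solid violet hide damage? Tannins can bind dye and stabilize protein, and crystal violet stains anything still attached. But to fake this result, micromolar compound would have to preserve or stain over nearly every plaque, and tannin fixation normally uses far higher concentrations. The surviving plaque or two suggest that clearings remain visible and the cells can still support infection. Gross toxicity would usually thin the monolayer over three days. Subtler toxicity remains possible, so I'd run compound-treated uninfected cells with an ATP readout after washing, since polyphenols can reduce tetrazolium dyes directly.

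If the three runs agree, I'd claim that punicalagin inhibits coxsackievirus A16 plaque formation in these cells, with a half-maximal nominal concentration of roughly 10 µM and about 96–98% reduction at 50 µM, without obvious monolayer loss. I wouldn't yet claim a selectivity index or a mechanism. Because compound is present before, during and after infection, direct particle inactivation, blocked attachment and later effects all fit. I'd bet on an early effect on the particle or its attachment, and test that with separate virus-only, cell-only and post-entry treatments.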